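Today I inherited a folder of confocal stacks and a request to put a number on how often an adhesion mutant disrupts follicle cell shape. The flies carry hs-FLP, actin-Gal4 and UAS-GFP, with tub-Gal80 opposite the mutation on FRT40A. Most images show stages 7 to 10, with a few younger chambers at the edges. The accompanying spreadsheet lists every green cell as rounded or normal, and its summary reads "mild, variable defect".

Before I total that column, I need to know which rows really are mutants. This driver can light up Gal80-bearing cells from stage 6 on, probably because repression cannot keep pace. Most of my images fall in that range, so a severe defect mixed with ordinary cells could easily read as mild.

I'll add a stage column first. Those young chambers at the edges, up to stage 5, will supply my main estimate. Everything older gets labelled "genotype uncertain".

I don't know how much our stock leaks, and the phenomenon has little documentation. I'll raise matched flies with no FLP and image them under the same conditions.

An answer for older chambers needs a new cross, with mutants recognised by missing ubiquitin-driven nuclear RFP. But I could create blank patches myself through rough handling, even in tissue that looks healthy. That means needles for separation, and 1000 µl tips only once the tissue is fixed. I'll look for twin spots, discard patches with condensed DNA and diffuse nuclear signal, and dissect clone-incapable ovaries alongside. The word "variable" stays only if verified mutants vary.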